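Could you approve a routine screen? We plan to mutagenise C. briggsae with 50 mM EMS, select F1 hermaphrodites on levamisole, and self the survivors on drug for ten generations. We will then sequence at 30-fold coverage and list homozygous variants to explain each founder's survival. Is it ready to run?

Ten generations separate the animal you select from those you examine, and breeding favours descendants that escape a handicap. Bacteria deprived of a useful mutation can likewise seem not to need it, probably because compensating mutants multiply before the test.

Your founder could survive through two recessive loss-of-function mutations, both heterozygous. If one suffices when homozygous and the other damages an essential gene, selfing can fix the first and erase the second. You would report one gene too few. The evidence is thin and comes from C. elegans, so treat this as a suspicion.

Before running, arrange to freeze each founder's first progeny and sequence them, unbackcrossed, beside the parent. Keep heterozygous calls even if the later line breeds true and one gene rescues it. Recreate the leading allele, and seek a partner if its heterozygotes fail selection.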